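A physiologist might assume that anaesthesia merely keeps a mouse still. Yet urethane slows the spontaneous electrical rhythm of a degenerating retina, for unknown reasons, so a filter designed from the recordings is tuned too low.

A yeast geneticist might equally trust a tagged protein fragment to follow prion aggregates passively. It can instead hide a mutation's effect on their size, possibly by recruiting the chaperones that split them.

Both aids to observation help determine what is observed.

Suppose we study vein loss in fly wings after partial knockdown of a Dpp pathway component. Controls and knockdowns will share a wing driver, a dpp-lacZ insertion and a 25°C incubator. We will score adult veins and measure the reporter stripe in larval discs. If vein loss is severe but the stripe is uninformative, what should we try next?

| Case | Added for observation | Result at risk |
|---|---|---|
| Retina | Urethane | Rhythm frequency |
| Yeast | Tagged fragment | Mutation's effect |
| Wing | dpp-lacZ | Knockdown severity |

These cases share a pattern, with no common mechanism implied. Yeast is the closer match, because the addition distorts a difference between genotypes. Here we might credit the knockdown with too much vein loss.

In eye discs partly depleted of the cell-cycle regulator APC/C, dpp-lacZ can make a slowly advancing differentiation front fail to start, although controls tolerate it. Enhancement in the wing is only a suspicion, so test it next:

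- Raise controls and knockdowns, each with and without the reporter, preferably as siblings.
- Score veins in all four, treating the reporter chromosome as a modifier if the knockdown's effect changes.
- Define the phenotype in reporter-free flies, and measure Dpp activity by staining reporter-free discs for phospho-Mad.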